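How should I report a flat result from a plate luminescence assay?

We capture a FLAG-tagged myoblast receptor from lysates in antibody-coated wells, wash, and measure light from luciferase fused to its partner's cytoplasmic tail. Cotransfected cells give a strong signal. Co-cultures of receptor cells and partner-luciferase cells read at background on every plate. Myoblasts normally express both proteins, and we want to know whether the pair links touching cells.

Reporting "same-cell binding only" could dismiss a real complex between cells. A receptor may need partner in its own membrane before it can hold partner from a neighbour. Myoblasts offer that arrangement, but your co-culture may not, and even a sensitive luminometer cannot detect a complex that never assembled.

The essential change is to give the receptor cells a nonluminescent copy of the partner, so that any captured luciferase still comes from neighbours.

1. Check your host line for endogenous partner.
2. Make a V5-tagged partner without luciferase. Confirm that both cytoplasmic tags spare binding motifs, and never put the luciferase version into receptor cells.
3. For the main test, pair receptor-plus-V5-partner cells with partner-luciferase cells. Run your original pairing beside it, with comparable receptor and luciferase expression.
4. Add a version of the main test lacking receptor, to measure sticking to the wells. Add another with empty-vector neighbours, to measure detection background.
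5. Mix the populations roughly 24 hours after transfection. Trypsinizing and co-culturing for 48 hours is a reasonable starting point.
6. Also grow the main test's populations apart, lyse them, and pool the lysates. This measures binding that happens in the tube.
7. Capture FLAG and read luminescence. Measure all three proteins in inputs and captured material, using parallel wells as needed. Divide captured light by recovered receptor. V5 recovery does not show that anything crossed between cells.

Accept a signal only if the ratio exceeds the empty-vector and pooled-lysate values and the wells without receptor are clean. Light from the main test alone supports an intercellular complex requiring partner in the receptor cell. Light from both pairings means that added partner is dispensable. If both stay dark, report no detectable association between cells under these conditions.

Support for this effect is slim and its prevalence is unknown, which is why you compare both pairings. A positive could reflect partner bridging to partner, and would not show that myoblasts need the complex.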